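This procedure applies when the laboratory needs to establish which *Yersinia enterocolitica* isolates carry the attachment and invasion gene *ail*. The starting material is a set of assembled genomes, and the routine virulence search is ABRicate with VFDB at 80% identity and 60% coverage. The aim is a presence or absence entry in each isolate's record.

1. Annotate each genome with Bakta 1.10.1 and extract *ail* by script. This recovers carriers that the routine search loses across whole collections. The loss is established for biotypes 2/3, 4 and 5 with one database version, and other lineages or releases must not be presumed safe.

2. Before using the search alone, pass independently confirmed carriers of each surveyed lineage and one non-carrier through the unaltered pipeline. Other virulence hits cannot replace these controls, because they persist when *ail* is lost. In practice, so does detection of *Y. pseudotuberculosis ail*.

3. Approve the search for those lineages if all carriers are positive and the non-carrier is negative. If a carrier shows *ystA* without *ail*, annotate, since this reveals the failure, though not its cause. Troubleshoot any other outcome.

4. Record methods, versions, thresholds and control results so that readers can judge each call.

5. Accept strong, full-length hits, because the failure creates no false positives. Enter unvalidated negatives as "not detected by the screen; carriage undetermined," and resolve them by step 1.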